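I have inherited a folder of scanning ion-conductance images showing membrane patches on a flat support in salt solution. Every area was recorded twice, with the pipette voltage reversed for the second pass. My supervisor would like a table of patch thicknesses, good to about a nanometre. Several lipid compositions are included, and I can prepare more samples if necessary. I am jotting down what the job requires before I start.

What does each step actually contain? It is the thickness plus the pipette's standoff over the patch, minus its standoff over the support. Those gaps depend on surface charge, even in physiological salt.

I am tempted to average the passes. However, the gap is widest around zero charge and narrows towards both positive and negative values. Flipping the voltage only roughly mirrors that curve, so a strongly charged surface still looks sunken after averaging. My error could rival a bilayer's thickness. Nor can I assume that one polarity is reliable on this support.

I will first level, align and subtract each pair. Thickness drops out, leaving a map nearly proportional to charge contrast. Then I will hunt for patches stacked on the same lipid. If their edges vanish in that map, I can put those steps in the table, since the gaps match.

For compositions without stacks, I will request atomic force microscopy at around 100 pN. Failing that, I must simulate both standoffs for our pipette, remove their difference, and label the result an estimate.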